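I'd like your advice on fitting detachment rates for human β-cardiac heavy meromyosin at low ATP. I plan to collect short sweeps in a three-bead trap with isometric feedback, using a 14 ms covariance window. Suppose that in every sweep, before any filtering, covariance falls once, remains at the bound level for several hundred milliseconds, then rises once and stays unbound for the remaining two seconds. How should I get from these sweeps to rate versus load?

What matters is that covariance rises just once per sweep and then stays up. With this motor under feedback, brief rises within apparent attachments have been seen on one instrument, and a detector can mistake them for the end of the event. That concern applies when two bound stretches flank a short gap, under about 28 ms for your window. You would then compare the force in the gap with a clear detachment. Your unfiltered sweeps contain no such gaps, so no attachment has been divided.

Follow the standard route. Fit two Gaussians to about 30 s of covariance values from the same bead pair, and mark each start and finish at the threshold that best separates them. Your events easily pass the 28 ms minimum duration. For load, average the motor-bead force over each event, leaving off the first and last 2 ms. Check that force has relaxed 4 ms after release, and subtract that value.

Treat each sweep as one attachment, and fit the rates directly from those durations and loads.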